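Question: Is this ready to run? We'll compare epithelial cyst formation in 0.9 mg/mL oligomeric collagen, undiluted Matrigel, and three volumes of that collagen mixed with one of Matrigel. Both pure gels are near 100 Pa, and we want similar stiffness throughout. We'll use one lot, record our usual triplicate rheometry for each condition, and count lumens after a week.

Best answer: Making one gel out of two does thin both, and because stiffness falls faster than concentration, a blend can be weaker than its ingredients. That would confound your lumen counts if the thinning went far enough. With these materials it does so at 50–75% Matrigel, where G′ drops below both pure gels, probably because the collagen becomes too sparse and disconnected.

Your only blend, however, is 25% Matrigel, which leaves about 0.68 mg/mL collagen. At that ratio this formulation keeps its branched network and its stiffness, so all three conditions should be near 100 Pa. Mix three to one as planned and go ahead.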